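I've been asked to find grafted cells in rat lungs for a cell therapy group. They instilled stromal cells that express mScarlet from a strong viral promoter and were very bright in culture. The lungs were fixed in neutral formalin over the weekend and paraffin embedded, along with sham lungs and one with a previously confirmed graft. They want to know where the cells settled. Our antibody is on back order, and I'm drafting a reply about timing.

A quick reply saying that nothing can be seen until the antibody arrives would write off fluorescence that may still be there. Cells this full of mScarlet could lose much of it in processing and remain obvious. Looking costs about an hour, and the usual heat retrieval might remove that chance.

I'll cut 5 μm sections and store their neighbors. After briefly melting the wax near 60°C, I'll use xylene twice, then 95% ethanol, 75% ethanol and water, allowing 3 minutes per bath. I'll coverslip with aqueous antifade containing DAPI and take widefield red images right away, holding one unsaturated exposure for grafted and sham lungs. Only cell-shaped signal clearly above sham counts. Macrophages can glow on their own, so objects that are also green are suspect.

The qualitative evidence comes from mouse lung, and findings elsewhere conflict, so brightness in culture guarantees nothing. When the antibody comes, I'll stain the confirmed graft's adjacent section to see what I missed. Until then, my locations are provisional, and dark sections await staining.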